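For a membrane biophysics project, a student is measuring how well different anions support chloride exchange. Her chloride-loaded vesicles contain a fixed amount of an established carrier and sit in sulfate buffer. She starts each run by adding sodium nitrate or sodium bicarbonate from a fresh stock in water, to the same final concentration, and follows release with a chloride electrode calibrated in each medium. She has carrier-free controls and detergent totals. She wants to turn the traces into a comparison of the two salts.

Efflux requires a carrier in the membrane and an exchange partner outside. Stock solvent can affect the first requirement when a self-associating amphiphile is being delivered, although evidence is mixed and calls for checking water against DMSO. Here the carrier is already present, and the additions are simple inorganic salts that dissolve as free ions, so water is appropriate. External chloride rises from its starting value C₀ toward the detergent total, giving fractional efflux = (C − C₀)/(Ctotal − C₀). She should subtract each carrier-free control and compare the initial slopes.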